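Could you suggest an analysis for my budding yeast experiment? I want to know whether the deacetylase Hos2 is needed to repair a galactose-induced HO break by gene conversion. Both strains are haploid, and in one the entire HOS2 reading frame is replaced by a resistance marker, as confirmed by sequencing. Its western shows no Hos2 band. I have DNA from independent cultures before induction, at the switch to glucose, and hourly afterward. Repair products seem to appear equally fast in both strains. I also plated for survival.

You can compare the strains with the material you already have. Normal repair becomes hard to interpret when a protein has only been knocked down. The remainder may gather at a single break even when the blot looks nearly empty, so occupancy and a local substrate mark must be followed through repair. Your haploid strain has lost its only copy of the gene. It has no remainder to recruit, and a Hos2 ChIP time course would add nothing to this conclusion.

1. Measure cutting by qPCR across the HO site, normalized to an uncut reference locus. The fraction cut is 1 − (normalized signal at the end of induction / normalized signal before induction). Check that it is comparable between strains.

2. Quantify the gene conversion product with primers specific to the repaired arrangement. Normalize to the same reference locus, and scale to DNA from a fully converted strain.

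3. Subtract any product present before induction, then divide by the fraction cut. This gives the share of broken sites repaired at each time.

4. Plot every culture separately. Compare both the final yield and the time to half of that yield, since equal endpoints can conceal slower repair. Use independent cultures as replicates, averaging the technical PCR wells within each.

5. Report the differences between strains with confidence intervals, and state how large a defect those intervals exclude.

6. Calculate survival as colonies after induction divided by colonies without induction, corrected for the number of cells plated. Check that it agrees with the PCR result.

If yield, timing, and survival match with useful precision, write that Hos2 is not required for gene conversion at this break under your conditions. That statement leaves room for another enzyme covering the same job, and it applies to the repair pathway you measured. You need no further proof of depletion to make it.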